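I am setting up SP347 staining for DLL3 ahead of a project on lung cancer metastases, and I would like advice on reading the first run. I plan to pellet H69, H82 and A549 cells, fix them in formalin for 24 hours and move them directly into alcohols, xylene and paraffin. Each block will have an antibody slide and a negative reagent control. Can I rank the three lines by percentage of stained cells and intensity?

The usual approach is to take the staining at face value, which can mislead when a block has spent a day or two in the strong acid decalcifier TDE30. That treatment weakens real DLL3 signal in cell blocks. It can also produce false membrane staining, though the evidence amounts to an unmeasured observation in A549 alone.

Your pellets go directly from formalin into paraffin processing, so they never meet a decalcifier and neither effect applies. Formalin is also the right choice of fixative, since Cytolyt gives weaker DLL3 staining.

Cut the three blocks at the same thickness and stain them in one run. Confirm that the reagent controls are clean and that the lines behave as expected, with A549 negative and granular cytoplasmic signal in the small cell lines. Real DLL3 can appear on the membrane too. For each line, record the percentage of cells at each intensity.

You need no additional treatment arms for this run. Provided those routine controls pass, score the slides as usual and rank the lines.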